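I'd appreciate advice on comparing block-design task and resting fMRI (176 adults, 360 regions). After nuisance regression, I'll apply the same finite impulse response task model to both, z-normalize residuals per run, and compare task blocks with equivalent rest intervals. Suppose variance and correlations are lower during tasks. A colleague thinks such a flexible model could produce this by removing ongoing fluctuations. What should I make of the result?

I start from what the residual measures: blood oxygenation fluctuations left after subtracting the average response at each time point in a block. Your colleague is right that this removes some ongoing activity, roughly one part in N of its variance when N blocks are averaged, which can be substantial.

But what would I see if tasks changed nothing? The same model fitted to rest would remove about the same fraction, leaving variance and correlations equal. To create your difference, it would have to remove more from task runs, which is unlikely with matched timing, run length and censoring. Any extra it removes is task-locked activity, as intended.

What else could lower the signal? Steadier breathing or less movement during tasks could contribute, though nuisance regression should reduce this. Normalization also makes block variance relative to its own run, so noisier gaps between blocks could lower it. That scaling cannot change correlations, and unscaled residuals would settle the absolute size.

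I'd read the result as a real reduction in ongoing BOLD correlations and relative variance during task blocks. Fitting the identical model to rest already answers your colleague's objection.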